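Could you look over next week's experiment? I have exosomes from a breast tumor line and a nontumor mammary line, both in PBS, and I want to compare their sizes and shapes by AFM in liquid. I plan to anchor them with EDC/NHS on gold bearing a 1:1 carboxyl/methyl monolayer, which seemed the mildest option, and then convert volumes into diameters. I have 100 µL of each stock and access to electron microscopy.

Switch both samples to mica coated with 0.01% poly-L-lysine and then 0.2% glutaraldehyde, allowing 30 minutes and a PBS rinse for each. Expect more exosomes, standing taller. Your gold surface could flatten softer tumor exosomes disproportionately and cut calculated diameters by around half, possibly through bursting or selective binding. Converting volumes cannot recover those losses. There is only modest evidence behind this preference, so send both stocks for electron microscopy and confirm that the large exosomes also appear in your scans. If they are absent, change surfaces before comparing the lines.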